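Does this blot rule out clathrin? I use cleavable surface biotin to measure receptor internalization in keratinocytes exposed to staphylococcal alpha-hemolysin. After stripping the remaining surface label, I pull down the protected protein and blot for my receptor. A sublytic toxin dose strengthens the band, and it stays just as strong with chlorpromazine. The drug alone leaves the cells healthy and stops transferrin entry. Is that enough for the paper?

Not yet. Drug and toxin together may damage cells that tolerate either alone, and injury could distort your band enough to hide inhibition. That interaction has little evidence beyond glia, so test it directly.

Run vehicle, drug, toxin and both at your current and several lower toxin doses. Count the propidium iodide-positive fraction in parallel wells during internalization. Interpret blots only where toxin still stimulates uptake, staining stays under about 5%, and the drug adds no damage. If inhibition fails only where damage increases, that failure cannot exclude clathrin.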